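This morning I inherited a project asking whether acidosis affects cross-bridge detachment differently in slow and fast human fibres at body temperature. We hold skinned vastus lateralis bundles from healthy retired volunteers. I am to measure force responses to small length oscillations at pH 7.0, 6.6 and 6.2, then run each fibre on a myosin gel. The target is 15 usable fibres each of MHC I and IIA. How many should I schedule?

Reasoning from ATP demand, I would expect most IIA fibres to fail at 37°C and would schedule far too many. Their fragility appears to depend on handling. Properly prepared, either type should last about three minutes, with around 5% excluded.

I will therefore put fresh T-clips on glutaraldehyde-fixed ends, set sarcomeres to 2.65 µm, and activate once at 15°C. After relaxing and resetting length, I will warm to 37°C over 1–2 minutes, rezero force and pre-activate in low EGTA. Solutions will contain 5 mM ATP, 15 mM creatine phosphate, creatine kinase and 1 mM dithiothreitol. Each pH, in random order, gets about 40 seconds at 3–200 Hz and just 0.05% of fibre length. Poor fits or tension losses over 10% mean exclusion.

Because I type afterwards, the scarcity of MHC I, roughly 35%, drives the count. With a cautious 12% allowance, 15/(0.88 × 0.35) gives 49 fibres altogether.

The supporting evidence is limited, so I will track losses by type and pH. If they clearly exceed my allowance, I will review fixation before touching the thermostat.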